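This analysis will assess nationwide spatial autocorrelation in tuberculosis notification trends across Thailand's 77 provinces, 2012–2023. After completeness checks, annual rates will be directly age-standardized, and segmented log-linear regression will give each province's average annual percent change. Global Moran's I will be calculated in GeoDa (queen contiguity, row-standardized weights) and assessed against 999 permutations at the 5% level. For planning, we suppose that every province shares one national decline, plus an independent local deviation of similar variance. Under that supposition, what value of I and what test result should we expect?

Moran's I works on departures from the mean, so your shared national decline drops out, leaving only the independent local deviations. Age standardization and segmented regression operate within each province and introduce no dependence between neighbours. Smaller provinces may have noisier slopes, but with similar overall variances that should barely affect the permutations.

Queen contiguity could matter if real clustering followed distance or travel routes instead of borders. Under your supposition, however, there is no pattern to hide, and no rule chosen beforehand will systematically create one. It can leave Phuket without neighbours, so either link it to Phang Nga or report its exclusion. The expectation hardly changes.

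You should expect I near −1/(77 − 1), or −0.013, and a nonsignificant result. With four or five neighbours per province, the standard deviation is roughly 0.08, so values between about −0.16 and +0.14 would be unremarkable. A properly specified 5% test will still reject one time in twenty. GeoDa's pseudo p-value refers to one tail, so use 0.025 if either direction counts. A decline in every province is entirely compatible with no spatial autocorrelation in the trends.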